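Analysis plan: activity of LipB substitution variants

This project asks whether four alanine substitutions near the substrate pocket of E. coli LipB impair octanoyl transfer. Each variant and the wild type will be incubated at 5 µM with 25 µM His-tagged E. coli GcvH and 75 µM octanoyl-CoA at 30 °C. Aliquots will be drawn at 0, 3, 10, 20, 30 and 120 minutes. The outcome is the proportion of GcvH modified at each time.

Conversion will be read on 12% SDS-PAGE, with the faster GcvH band scored as octanoylated. Although a 126 Da addition would ordinarily be invisible, poor SDS binding makes mass an unreliable predictor for this small acidic acceptor. Its product resolves beneath the apo form, more distinctly than on 12% native gels. Scoring the slower band as product would reverse the ranking of the variants.

Aliquots will be stopped in SDS loading buffer at 1× final and held at −20 °C. Loading and run length will be fixed once pooled apo protein and wild-type endpoint give two clean bands. Band identity will rest on apo and no-enzyme controls, with no reliance on the ladder.

For every lane, the proportion modified will be faster / (faster + slower), with LipB omitted. Because the readout is established only qualitatively, defined mixtures will provide a calibration curve. Selected aliquots will be quenched separately in 0.1% trifluoroacetic acid for C18 HPLC, which will also supply any kinetic constants. Product identity will be verified by intact mass.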